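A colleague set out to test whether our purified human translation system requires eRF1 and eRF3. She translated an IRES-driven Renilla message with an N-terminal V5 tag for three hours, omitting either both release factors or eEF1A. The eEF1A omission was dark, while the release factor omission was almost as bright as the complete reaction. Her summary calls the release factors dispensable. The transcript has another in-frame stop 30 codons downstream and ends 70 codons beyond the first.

The eEF1A control shows that the light reflects new synthesis, but nothing here shows where translation ended. Her conclusion assumes that ribosomes without release factors wait at the stop indefinitely. In three hours they may well accept a mismatched tRNA and move on, producing an extended enzyme that remains active.

She should repeat the three reactions and use part of each for a V5 blot. Reaching the second stop would add 30 × 0.11, or 3.3 kDa, and reaching the transcript end would add about 7.7 kDa. The gel must distinguish these from the roughly 37 kDa tagged reporter.

A parallel aliquot should receive RNase A. Upward shifts that persist, and are absent from the complete reaction, would support release factor dependence even if some normal product remains. Shifts that vanish indicate peptidyl-tRNA, which is best examined on a neutral-pH gel beside a known stalling construct. She should then confirm any extension with another protein.

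Laboratories disagree on this effect, and high magnesium may encourage it, so her summary should wait for her own blot.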